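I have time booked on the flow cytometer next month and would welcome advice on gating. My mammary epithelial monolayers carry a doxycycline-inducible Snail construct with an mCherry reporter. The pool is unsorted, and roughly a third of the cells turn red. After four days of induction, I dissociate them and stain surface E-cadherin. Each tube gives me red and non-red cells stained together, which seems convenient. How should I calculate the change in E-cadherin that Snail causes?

Compare each gate with the same gate from a separately grown, mCherry-only culture. The cytometer reads cells one at a time, but yours will have spent four days touching and sharing medium. If the non-red cells lose more E-cadherin than the red ones, a comparison within the tube will suggest that Snail raises E-cadherin although the culture has lost it.

1. Make an mCherry-only pool with a similar red fraction. Give it the same seeding density and doxycycline treatment in its own wells.
2. Harvest both pools identically, using a method that preserves surface E-cadherin, and keep staining and detector settings constant.
3. Gate live single cells, then divide them into red and non-red. Fix one E-cadherin-low threshold for every tube.
4. Calculate L, the number of E-cadherin-low cells divided by the number in the gate, for all live singlets and for each color gate.
5. Take L(Snail) − L(mCherry-only) three times. All singlets give the overall effect, which you should present first. Non-red cells give the neighbor effect. Red cells give the response of expressers, including whatever their neighbors do to them.
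6. Stain parallel samples for vimentin and N-cadherin, because a partial transition can leave E-cadherin intact. Image intact wells too, since dissociation erases position and junctions.
7. Obtain these differences from independently made pools, using pilot variability to decide how many you need.

Do not substitute the Snail tube's red-to-non-red ratio divided by the control tube's ratio. That still treats the exposed cells as unaffected.

Support for neighbor effects of this kind comes largely from descriptive imaging, so your line may show none. If the non-red gates demonstrably agree between cultures, comparing within a tube is reasonable. If they differ, silenced or faint expression could be responsible. You can settle that by growing never-transfected cells carrying a distinct label with each pool and gating on that label.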